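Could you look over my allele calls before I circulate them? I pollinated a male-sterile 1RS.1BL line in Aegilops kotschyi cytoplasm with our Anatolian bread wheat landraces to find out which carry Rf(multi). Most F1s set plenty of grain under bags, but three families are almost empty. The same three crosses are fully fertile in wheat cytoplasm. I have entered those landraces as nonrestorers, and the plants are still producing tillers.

Empty F1 heads can arise even when the father supplies a working Rf(multi), possibly through genetic background. Your fertile controls implicate the cytoplasm without showing that 1BS is at fault, so hold those three calls. Pollinate the late tillers with the 1RS.1BL maintainer, use markers to pick 1B + 1RS.1BL offspring, and count bagged seed beside a known single-dose restorer. Although evidence is limited, the likeliest outcome is recovery to about 2 seeds per spikelet, which indicates a functional allele. Continued sterility needs further backcrosses and a second tester before you write "nonrestorer".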